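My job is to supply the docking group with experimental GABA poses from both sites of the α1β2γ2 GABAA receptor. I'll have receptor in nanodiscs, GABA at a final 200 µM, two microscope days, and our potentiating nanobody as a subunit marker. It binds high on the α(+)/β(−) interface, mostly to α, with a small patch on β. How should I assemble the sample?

The marker isn't passive: it pushes the protein toward the shape normally adopted after the ligand is inside. If adopting that shape closes the way in, then whichever component comes first may decide what ends up bound. A concentration that saturates at equilibrium promises little if entry has become slow.

Tracing the contacts, I see that the β subunit under that small patch carries loop C for one GABA site. The nanobody appears to tip this subunit and close the loop without touching it. Given a head start, it could leave me with one pose, and the docking group with the false idea that the other site binds poorly.

This rests on little evidence, but my working prediction is that nanobody first gives a closed, empty pocket on the contacted subunit, while GABA first fills both. So I'll incubate with 200 µM GABA before any nanobody goes in, maintain that concentration, and log the times. After refining without symmetry, I'll view both pockets at the contour that shows strong GABA in the uncontacted one. Each pose I hand over must come from its own density, with nothing copied from a template.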